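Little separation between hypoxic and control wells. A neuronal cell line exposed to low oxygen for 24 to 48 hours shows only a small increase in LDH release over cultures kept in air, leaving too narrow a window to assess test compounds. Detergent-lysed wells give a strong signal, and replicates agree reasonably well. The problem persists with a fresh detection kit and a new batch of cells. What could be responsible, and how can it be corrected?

Most likely the cells are surviving on glycolysis. Check parallel wells with trypan blue: few dead cells implicate a mild insult, while many suggest an assay problem.

1. High glucose protects cells. Try 1 g/L glucose or less in both groups.
2. Oxygen may remain too high. Check for leaks, verify 0.1 to 0.5% oxygen and pre-equilibrate the medium overnight.
3. If you cut serum, try restoring 10%. Starved neuroblastoma cells can resist hypoxia, probably by spending less ATP making protein. Cell types differ, so compare with and without serum through 72 hours.
4. Background may hide the difference. Serum contains LDH and overgrown controls release it, so subtract matching medium blanks and start at 50 to 70% confluence. Give each condition its own lysis maximum, since hypoxia slows growth.

Aim for 30 to 50% release. Failing that, titrate 2 to 8 hours of oxygen-glucose deprivation, followed by 24 hours of reoxygenation.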